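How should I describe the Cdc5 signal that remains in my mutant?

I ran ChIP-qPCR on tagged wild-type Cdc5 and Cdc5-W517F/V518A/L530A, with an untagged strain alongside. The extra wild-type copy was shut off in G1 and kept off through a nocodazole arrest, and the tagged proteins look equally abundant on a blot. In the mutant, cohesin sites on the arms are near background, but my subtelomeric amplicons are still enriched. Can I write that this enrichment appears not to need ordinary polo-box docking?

Yes, that is the right reading.

Leftover signal is suspect when only the phosphate-contacting residues have been changed, as in H641A/K643M. That protein keeps its peptide-binding cleft and still reaches cohesin fairly well, so its persistence says little about other routes. Your substitutions are in the cleft itself and include the conserved tryptophan. The loss at your arm sites also shows that docking is disabled in these very samples, so there is no need for another allele.

Finish the analysis as you normally would. For each amplicon, subtract the untagged ChIP/input value from both tagged values, then divide the corrected mutant value by the corrected wild-type value. Do this for independent cultures, and plot the arm and subtelomeric sites side by side with their spread.

You can then write that subtelomeric enrichment persists when the polo-box cleft is disrupted, which is consistent with recruitment by another route. Leave the identity of that route open, because this experiment does not address it.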